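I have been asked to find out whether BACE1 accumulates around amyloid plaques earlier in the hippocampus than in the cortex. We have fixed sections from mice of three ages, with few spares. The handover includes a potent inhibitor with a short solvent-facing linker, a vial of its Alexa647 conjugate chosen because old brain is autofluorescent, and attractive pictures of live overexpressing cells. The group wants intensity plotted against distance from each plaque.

Those curves will mean something only if the conjugate binds endogenous enzyme in fixed brain, and nothing I have shows that. The dye is roughly as big as the inhibitor, so I must treat the conjugate as a new compound wherever the linker points. Alexa647 can make such a probe around a hundredfold weaker than a sulfonated rhodamine does. It could still give those live pictures, then leave my sections blank, and I would wrongly report no accumulation.

First, I will have the Alexa488 version made. Alexa568 is my reserve, as it may give more nonspecific protein contacts and poorer tissue contrast. The evidence for this order is thin, and even rhodamines can spoil binding, as silicon rhodamine sometimes does.

Second, I will measure the parent and both conjugates in a single activity assay, since values from different methods may disagree. Probe-only wells will show whether dye leaks into the readout. I will confirm binding by fluorescence correlation spectroscopy, looking for a slow component when enzyme is added.

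Third, I will estimate occupancy from c/(c + Kd), where c is free probe, remembering that IC50 only approximates Kd. At 100 nM, a Kd of a few nanomolar fills nearly every site, while a few hundred nanomolar leaves most empty before I even wash.

Fourth, I will stain fixed cells with 100 to 300 nM for 15 minutes at room temperature, then titrate on spare sections prepared exactly like the real ones. Buffer at pH 7.4 will do. Unfixed cells go alongside, and if only they stain, I will try labeling before fixation, which would mean asking for fresh tissue.

Finally, I need the signal to disappear after preincubation with about 2 µM unlabeled inhibitor and in knockout tissue. Unstained sections will show how much green background I must allow for. Then I can use the age series and draw the curves.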